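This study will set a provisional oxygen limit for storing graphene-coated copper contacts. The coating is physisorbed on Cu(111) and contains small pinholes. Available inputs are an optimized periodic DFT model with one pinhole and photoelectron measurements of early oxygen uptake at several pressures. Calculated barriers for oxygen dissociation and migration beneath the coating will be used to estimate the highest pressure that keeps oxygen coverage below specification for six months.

The coating's lateral alignment during uptake is undetermined. Such uncertainty can displace individual barriers by approximately 0.7 eV, so a single calculation could badly misplace the storage limit. Its size for this system is untested and will be assessed directly.

Two series will be derived from the optimized model. Series A will leave all graphene coordinates unconstrained, with sliding recorded. Series B will retain the initial x and y of each carbon atom while z relaxes. Oxygen and the upper copper layers will relax in both. A rigid coating will not be used because it cannot lift over adsorbed oxygen.

Nudged elastic band calculations will cover pinhole entry, dissociation and migration within each series, with uncoated copper as a reference. Rate constants will follow k = (k_BT/h) exp(−ΔG‡/k_BT), with site area and pressure factors. Each series will supply an independent kinetic model, checked against measured uptake because absolute computed rates are uncertain.

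If the resulting oxygen limits agree, one value will be reported. Otherwise, both will be reported and the lower adopted provisionally.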